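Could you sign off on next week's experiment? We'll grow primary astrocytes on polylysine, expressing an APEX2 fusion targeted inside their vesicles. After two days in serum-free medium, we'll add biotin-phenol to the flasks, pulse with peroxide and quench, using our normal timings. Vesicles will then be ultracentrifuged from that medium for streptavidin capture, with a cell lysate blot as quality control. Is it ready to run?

Your quality control samples a compact layer of cells, whereas your experiment depends on particles adrift in the fluid. Success in the first says little about the second: free particles can stay effectively unlabelled, probably because they are too dilute, and collecting them later doesn't restore the signal.

That is what happens to HEK293 vesicles in serum-containing medium. Astrocytes in serum-free medium are untested, but omitting serum leaves the dilution in place. I suspect you could pass quality control and still spend your primary cultures on an empty pulldown.

So run a pilot first, with the vesicles pelleted before they meet any reagent. Remove and clear the medium, ultrafilter about tenfold, and use polymer precipitation, since labelling of ultracentrifuged pellets is also untested. Give the intact pellet 500 µM biotin-phenol for 30 minutes and 1 mM H2O2 for one minute, then quench and lyse. Compare about 25 µg with flask-labelled vesicles and a peroxide-free pellet, probing for both fusion and biotin. Scale up only when the vesicles themselves show a clear peroxide-dependent smear.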